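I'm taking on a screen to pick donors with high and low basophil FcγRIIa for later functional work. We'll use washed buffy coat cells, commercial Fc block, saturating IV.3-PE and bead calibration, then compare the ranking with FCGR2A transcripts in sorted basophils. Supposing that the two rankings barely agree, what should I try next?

Protein needn't follow RNA, but first I should question a ranking made with excess antibody against the minor member of a receptor pair. Weak binding to the major member can contribute enough signal to reorder samples. On basophils that's FcγRIIb, so my "high IIa" donors might simply be rich in the inhibitory receptor.

I'd restain before recruiting more people. Saturating IV.3 can bind IIb even with generic Fc block present. I'll keep a validated Fc block, work on ice with azide, and add unlabelled aglycosylated 2B6 at 10 µg/mL to mask IIb. After 15 minutes, IV.3 goes in on top. Every donor's tube needs this, as no shared correction could repair a ranking. Since other labs get mixed results, I'll check against unblocked duplicates that B cells go nearly dark and monocytes don't change, then see whether the donors reorder.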